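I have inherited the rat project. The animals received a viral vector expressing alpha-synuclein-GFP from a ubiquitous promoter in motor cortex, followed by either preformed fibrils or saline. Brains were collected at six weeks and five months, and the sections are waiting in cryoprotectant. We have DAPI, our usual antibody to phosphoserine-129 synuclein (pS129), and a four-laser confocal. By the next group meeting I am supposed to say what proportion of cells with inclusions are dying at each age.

I should identify inclusions from GFP alone and record pS129 only once that list is fixed. In seeded A53T synuclein-GFP mice, a few inclusions lack pS129, and they often lie beside pyknotic nuclei. If rats behave similarly, demanding both signals would remove the very cells I have been asked to count. The association is unexplained and may not transfer, so I will measure it here.

I will collect DAPI at 405 nm, native GFP at 488 nm, a cell marker at 561 nm and pS129 at 640 nm, alternating NeuN, GFAP and Iba1 on neighbouring sections. The far-red channel stays hidden while I choose fields and mark bright, compact or flame-shaped deposits. Loss of nuclear GFP is a helpful clue, and roundness is unnecessary. The saline rats will set size and brightness cutoffs that exclude diffuse cell bodies and presynaptic puncta, including in strongly transduced areas.

Next I will match each somatic deposit to its nucleus through the stack and score pyknosis, pS129 and identity independently. Unlabelled cells stay in. Each rat's result is its pyknotic inclusion-bearing cells divided by all its inclusion-bearing cells, with breakdowns by pS129 and cell type. Comparing that total with the rate among positives will show what a double-label rule would have cost.

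The negative deposits need the most checking. Anti-GFP in another channel will address autofluorescence, ubiquitin or X-34 will support aggregation, and TUNEL will support death. X-34 needs its own sections because it overlaps DAPI.

At five months I must also watch who carries the inclusions. In a strongly overexpressing mouse line, astrocytes can live with them for months, while neurons typically last about a week. My vector may give a different mix, so I will pilot both ages before interpreting any fall in pyknosis as recovery.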